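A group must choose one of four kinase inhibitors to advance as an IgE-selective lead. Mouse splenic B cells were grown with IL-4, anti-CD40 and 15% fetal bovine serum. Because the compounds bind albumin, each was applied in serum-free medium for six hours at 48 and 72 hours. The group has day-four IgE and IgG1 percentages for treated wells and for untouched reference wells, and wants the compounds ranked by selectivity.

Let C be the IgE percentage in continuous serum, m the fraction retained through the medium changes, and d the fraction retained under drug. A treated well reads T = C × m × d, so T/C isolates the drug only when m is one.

That nearly holds for IgG1. For IgE, m is smaller, because serum glucocorticoids promote IgE switching. Even an inert compound will therefore look selective.

Dividing by a pulsed vehicle control cancels m, but can miss compounds that block the steroid's contribution. The ranking needs a repeat with that contribution restored.

1. Split each mouse's cells among continuous serum (C), unsupplemented pulses (U) and pulses with corticosterone (S), titrated around 100 ng/mL. Keep the stimuli present, and match washes and solvent.
2. Since m = 1 requires S = C, choose the dose bringing (S − U)/(C − U) nearest one.
3. Give that dose to drug and vehicle wells during both pulses.
4. Calculate drug/vehicle for each isotype, favoring compounds that lower IgE while sparing IgG1 and viability.

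Include steroid-free pairs to see whether the winner acts by blocking steroid support.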